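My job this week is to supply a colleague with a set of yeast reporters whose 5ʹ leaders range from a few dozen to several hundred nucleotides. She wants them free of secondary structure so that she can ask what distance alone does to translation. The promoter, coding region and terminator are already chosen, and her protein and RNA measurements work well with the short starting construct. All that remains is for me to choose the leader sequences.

The standard move is to minimize folding in one long leader and cut it down, but that can change much more than distance. The search may drift toward cytosine-rich sequence containing short motifs that suppress initiation. I would be handing her a rising dose of repressors labeled as a length series. Matching base percentages would not save me, since ten times the length at equal composition means about ten times the copies.

So the exclusions go in before I optimize anything. No known repressive motif or upstream start codon may appear anywhere, including at the joins. I will also keep one start codon context and one opening stretch of about 45 nucleotides, so that the arriving initiation complex always meets the same sequence. Only the middle will grow. Within those rules I can select for low pairing across the leader, folded as part of the whole mRNA, and for diverse short subsequences, then recheck each length.

I will tell her to anticipate about half as much protein per mRNA at 500 nucleotides as at 50, with the warning that this may not carry over to her reporter. If she sees a far larger loss, we will test redesigned segments of the same size.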